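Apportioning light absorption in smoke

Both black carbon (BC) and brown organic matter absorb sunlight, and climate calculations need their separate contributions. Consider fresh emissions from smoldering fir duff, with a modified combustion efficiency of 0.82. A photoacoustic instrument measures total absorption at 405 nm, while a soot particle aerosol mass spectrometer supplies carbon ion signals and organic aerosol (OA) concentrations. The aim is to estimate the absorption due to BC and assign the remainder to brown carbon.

The outcome depends heavily on restricting BC to the ions C₁⁺–C₄⁺. Heavier clusters, with C₅⁺ foremost, can dominate smoldering spectra, probably because organics carbonize in the laser beam. Including them all can credit BC with around ten times its true absorption, leaving too little for brown carbon. A laser-off background does not capture this interference.

First, fix C₁⁺ from C₃⁺ using the proportion found in the calibrant. Then convert the nitrate-equivalent signals with BC = Σ(C₁–C₄)/(RIE × CE), where CE denotes collection efficiency and RIE denotes a four-ion relative ionization efficiency.

Second, form BC/OA entirely from laser-on data and compare it with EC/(1.8 × OC), using thermal-optical elemental carbon and vapor-corrected organic carbon. A single-particle soot photometer makes a weaker reference because it may also char the sample.

Third, calculate brown carbon absorption as total absorption minus BC times its mass absorption cross section at 405 nm, allowing for enhancement by coatings. The modest evidence for the four-ion rule concerns BC/OA alone, so check absolute BC against filter EC before trusting this subtraction.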